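How much can a convenient substitute hide? I've been reading that beads coated with a malaria surface protein need far more antibody than live parasites do before white cells will swallow them. The crowded natural coat may gather antibody better, though handling could also matter.

Then there is Bcl-xL, which is easier to purify without its membrane anchor but can then fail to inhibit its target calcium channel. Perhaps the anchor holds it in place. Both substitutes lack some context, and both understate what the molecules can do.

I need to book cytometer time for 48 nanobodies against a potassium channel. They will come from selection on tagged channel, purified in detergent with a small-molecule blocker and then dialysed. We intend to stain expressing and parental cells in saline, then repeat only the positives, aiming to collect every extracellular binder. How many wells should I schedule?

The count rests on a first pass that omits one of the target's former companions. If that companion completes a binding surface, true partners drop out, and replicating the survivors never recovers them. The blocker could be my equivalent of the anchor or the crowded coat, so a 96-well screen might lose clones that I want.

With GPCRs, nanobodies selected on nominally empty protein can bind cells only when a ligand is added, often the purification drug. For a channel that's only a suspicion, and comparing stains with and without blocker should settle it.

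Since my missing piece is soluble, I can simply add it back. I'll test every clone with vehicle, the exact blocker, an opener and two other blockers, on both lines. That makes 480 wells, plus staining controls. Each drug must stay at about 100 times its Kd from preincubation through reading. I'll book replicates afterwards, for clones that bind specifically in any condition.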